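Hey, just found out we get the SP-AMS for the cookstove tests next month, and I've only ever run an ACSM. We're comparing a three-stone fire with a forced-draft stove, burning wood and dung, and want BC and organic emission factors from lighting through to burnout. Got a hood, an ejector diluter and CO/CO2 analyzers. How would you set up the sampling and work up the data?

I'd sample from the well-mixed hood duct through a PM2.5 cyclone, the ejector and a second dilution stage, using metal lines. Start near 1000:1 overall and adjust to keep peaks below a few hundred µg/m³. Measure CO and CO2 in the duct, and verify dilution with downstream CO2 using CO2-free dilution air. Run backgrounds and at least three burns per stove and fuel.

Keep the tungsten vaporizer in, record every few seconds, and alternate laser on and off every 15 to 30 seconds. Laser-off gives ACSM-like organics, and laser-on gives BC and the organics for BC/organic ratios. Calibrate with ammonium nitrate and Regal Black, checking the latter daily because laser alignment drifts.

Use SQUIRREL and PIKA to separate carbon clusters from organic ions, and correct m/z 44 for time-varying gas-phase CO2. Sum only C₁⁺ to C₄⁺ for BC, in both burns and calibrations. In smoldering smoke, which is likely with dung, C₅⁺ and larger clusters can greatly inflate BC, probably because the laser chars organics. Collection efficiency is a major uncertainty, so collect quartz filters for OC/EC, which also serve as your fallback. The cutoff may not suit every fuel, so check BC/OC against filter EC/OC with and without the larger clusters.

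For emission factors, align the time series, correct for background and dilution, divide particle mass by excess carbon mass in CO2 plus CO, and multiply by the fuel carbon fraction. That is about 0.5 for dry wood, but have the dung analyzed because its ash content varies widely. Integrate over each phase and the whole burn before taking ratios. Log fuel use and water heating too, so you can compare stoves per megajoule delivered.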